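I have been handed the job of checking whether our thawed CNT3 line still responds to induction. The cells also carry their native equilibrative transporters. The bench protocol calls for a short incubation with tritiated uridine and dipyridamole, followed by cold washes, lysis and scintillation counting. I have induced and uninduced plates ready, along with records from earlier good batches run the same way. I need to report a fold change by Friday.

Counts in these lysates come from labelled uridine that entered during the incubation, including anything it was converted into, plus a little tracer left after washing. Uridine that the cells already contained gives no counts.

That matters for whether I keep the dipyridamole. If I were measuring unlabelled uridine by LC-MS/MS, the cells' own supply would be part of the signal. In that assay dipyridamole can lift the uninduced value and shrink the ratio, possibly by preventing native uridine from leaving. I would then start with 50 nM nitrobenzylthioinosine and compare inhibitors, each with substrate-free blanks.

But I am counting tritium, so retained native uridine cannot add to my readout. Dipyridamole has its usual job of suppressing tracer movement through ENT1 and ENT2, and I will follow the protocol as written.

I will give both sets of plates the same tracer, inhibitor and incubation time, wash them cold, and count. After correcting for counter background and normalising to protein, I will divide induced by uninduced uptake and judge that ratio against our earlier good batches.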